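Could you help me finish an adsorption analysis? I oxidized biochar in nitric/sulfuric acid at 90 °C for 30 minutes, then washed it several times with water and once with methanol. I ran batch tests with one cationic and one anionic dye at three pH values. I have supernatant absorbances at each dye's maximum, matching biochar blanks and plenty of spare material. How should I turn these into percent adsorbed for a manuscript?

Converting those readings directly could credit your biochar with removing dye that is still dissolved. Oxidation that harsh can leave it releasing brown material despite both washes. This material apparently binds dyes of either charge and can move their bands about 35 nm to longer wavelengths. You would then be measuring on the side of the band and probably overstating adsorption. Your blanks account for the brown color but cannot account for a change in the dye, so hold back every percentage until its dye and pH have passed these checks.

1. Make a leachate by shaking biochar in dye-free buffer with your usual dose and timing. Centrifuge it and note any brown tint.
2. Collect complete spectra of the leachate, the corresponding test supernatant and dye alone. Subtract the first from the second and compare the result with the third. Give this comparison the most weight: peak position and shape should differ no more than your replicates do.
3. Prepare known dye concentrations in both solid-free leachate and buffer. Any disagreement after blank correction points to interference from dissolved material. This is a logical control, though it has no established record for this problem.
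4. For conditions with unchanged shape and response, report 100 × (C0 − Cf)/C0. Here C0 is the concentration in the dye-only control and Cf is what remains after contact.
5. For conditions with a shift, describe it and the leaching, state that the assay cannot quantify adsorption, and omit them from rankings. Remeasuring at the displaced maximum is unsafe because bound dye may absorb differently from free dye. If the manuscript needs a value, separately validate chromatography with spike recovery or extraction of dye from the solid.

If you can make another batch, try peroxide/sulfuric acid, or limit nitric/sulfuric treatment to 60 °C and 30 minutes. The evidence for those limits is narrow, the binding is inferred, and not every dye shifts, so rely on your own spectra.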